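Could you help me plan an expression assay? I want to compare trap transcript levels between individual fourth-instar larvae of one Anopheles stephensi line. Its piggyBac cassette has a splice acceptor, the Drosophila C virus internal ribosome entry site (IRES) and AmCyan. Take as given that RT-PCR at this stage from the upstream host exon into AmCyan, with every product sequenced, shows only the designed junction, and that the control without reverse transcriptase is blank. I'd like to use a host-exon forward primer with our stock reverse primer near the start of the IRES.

Your stock primer is a suitable choice. IRES primers miss transcripts when splicing passes over the designed acceptor and uses a cryptic one just ahead of AmCyan, as this construct can do in this mosquito. Your RT-PCR extends into the reporter, so it covers both possibilities, and it shows only the designed junction. The transcripts you want to measure retain your primer site.

Set up an ordinary RT-qPCR experiment:

1. Collect fourth-instar larvae reared under matched conditions, and extract RNA from each individually.
2. Treat with DNase and reverse-transcribe equal amounts of RNA, using the same priming method throughout.
3. Position the host primer to give an amplicon of roughly 80 to 150 bases across the designed junction.
4. Run technical replicates with your usual dilution series and negative controls.
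5. Normalize to reference genes that are stable in these larvae.

Order the host-exon primer, pair it with the IRES primer you already have, and report the normalized values as each larva's trap transcript level.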